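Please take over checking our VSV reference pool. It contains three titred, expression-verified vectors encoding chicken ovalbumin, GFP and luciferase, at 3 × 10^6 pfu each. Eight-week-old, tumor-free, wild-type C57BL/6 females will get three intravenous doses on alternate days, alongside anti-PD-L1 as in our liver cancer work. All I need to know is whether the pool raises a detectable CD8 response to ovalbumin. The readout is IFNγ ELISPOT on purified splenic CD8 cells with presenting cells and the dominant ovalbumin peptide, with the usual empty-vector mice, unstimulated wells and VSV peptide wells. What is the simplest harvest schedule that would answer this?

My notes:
The question is only whether an ovalbumin response is detectable, so I need one day when it should be comfortably above background. Calling the doses days 0, 2 and 4, I expect intravenous VSV to prime promptly, with splenic effectors peaking roughly a week after the first injection and remaining measurable well afterwards. Would anything here shift or shrink that window enough to justify a second harvest?

Competition is the first candidate. Ovalbumin is in only a third of the pool, and SIINFEKL shares H-2Kb with the dominant VSV nucleoprotein peptide. But it binds strongly, C57BL/6 mice respond to it readily, and 3 × 10^6 pfu of an expression-verified vector is a substantial priming dose. GFP and luciferase are comparatively modest CD8 antigens in this strain. Competition might trim the spot count, but ELISPOT has sensitivity to spare.

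Neutralizing antibody appears within days and could blunt the third dose, while interferon may restrict the second. Neither undoes the first injection, which reaches naive animals. That simply tells me to count from the start of dosing. Anti-PD-L1 could alter the size of the expansion, but these mice have no tumor or chronic antigen exposure, and I see no reason for blockade to move an acute response outside so broad a window.

Could leftover viral antigen make the wells unreadable? Harvesting immediately after the last dose might catch cells still secreting IFNγ spontaneously. Waiting four days and purifying CD8 cells should limit that, and the unstimulated wells will show whatever remains. Empty-vector mice establish specificity, while VSV peptide wells distinguish failed dosing or a failed assay from a missing ovalbumin response. Even a negative would therefore be interpretable.

I will take all spleens, including the empty-vector group, in a single harvest on day 8, four days after the last injection, and run the ELISPOT as described. I am confident that this timing will reveal a response if the pool raises one, and I expect it will.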